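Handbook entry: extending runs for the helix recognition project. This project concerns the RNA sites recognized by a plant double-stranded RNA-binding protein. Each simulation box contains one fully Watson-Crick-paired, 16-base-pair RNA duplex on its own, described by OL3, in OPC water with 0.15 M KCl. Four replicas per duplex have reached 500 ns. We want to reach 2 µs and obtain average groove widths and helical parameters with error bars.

Most people would restart from the last checkpoints with the same settings, and that is the right choice here.

1. Confirm the contents of the box, since they determine whether the water needs reconsidering. Long OPC runs can disrupt protein-RNA interfaces and intricate RNA folds, and polarizable O3P with ff19SB/OL3 can disorganize a bound protein. A lone duplex has no protein, interface or tertiary contacts to lose, and simple RNAs are little affected by OPC.
2. Continue all four replicas in OPC, keeping the ions, temperature and time step. Unchanged settings let you join the old and new segments. There is no need to rebuild in a second water model.
3. Follow RMSD and base pairing as usual. Leave the two outermost pairs at each end out of the averages, because ordinary fraying distorts helical measurements.
4. Calculate groove widths, twist and roll after discarding equilibration. Compare the first and second halves of each run to detect drift.
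5. Report means with standard errors across replicas, because neighboring frames are correlated.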